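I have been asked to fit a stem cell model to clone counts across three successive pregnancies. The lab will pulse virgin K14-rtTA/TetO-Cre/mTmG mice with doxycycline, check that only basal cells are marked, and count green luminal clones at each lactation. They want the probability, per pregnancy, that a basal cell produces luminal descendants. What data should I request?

My fit would count every green luminal clone as conversion, yet this line makes such clones by lactation without doxycycline, however clean the virgins look. In pulsed mothers they might reflect stray K14 promoter activity during pregnancy or occasional real conversion.

I need clones per amount of epithelium from several never-dosed mice of the same genotype and stage at each parity, since background need not stay constant. Matching rates would suggest leak. I'll request those three control groups and include a conversion term only for a clear excess backed by independent tracing.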